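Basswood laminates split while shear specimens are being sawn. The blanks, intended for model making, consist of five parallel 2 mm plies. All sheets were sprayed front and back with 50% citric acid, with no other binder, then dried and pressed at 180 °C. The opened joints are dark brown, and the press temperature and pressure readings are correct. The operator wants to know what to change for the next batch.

Suspect the front-and-back spraying first, because it puts two acid coats together in every joint. In poplar, that arrangement can cause extensive separation. Adding more solution is therefore a poor first response, and the brown colour is normal.

Start again with fresh veneers and leave one side of each joint bare. Apply 134 g of solution per square metre to the upper surfaces of four sheets, shielding their backs, and apply none to the cover sheet. Pencil a mark on each wetted side and allow six hours at 60 °C. Assemble with all marks up and the cover last. At 180 °C, hold 1.5 MPa for 5 minutes and 3.0 MPa for 10, then 1.5 and 0.5 MPa for 2.5 minutes each.

If an isolated joint still opens, look for a reversed sheet or stray spray.

Support for this remedy is qualitative and comes from poplar, and the mechanism is unknown. Confirm it in basswood by pressing several blanks under each spraying pattern, looking for closed edges and dry shear of at least 1 N/mm².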